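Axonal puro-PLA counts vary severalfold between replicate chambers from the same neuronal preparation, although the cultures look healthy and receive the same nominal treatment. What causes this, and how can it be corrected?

The likeliest cause is that different amounts of axon are being sampled. Outgrowth and bundling vary greatly between chambers, so counts per field can differ severalfold with identical translation. Normalise to a tubulin or neurofilament mask, exclude thick bundles, and image at a fixed distance from the grooves. Try this on existing images first, as it may settle the matter.

Next comes uneven puromycin delivery. Medium left in the channel dilutes the drug, and unequal reservoir levels or poor seals change the exposure. Empty the reservoirs without drying the channel, flush through prewarmed puromycin from one master mix, and keep volumes identical. Stagger chambers so that each gets the same pulse, typically 2 µM for ten minutes, and the same interval before fixation.

The third candidate is the PLA itself, since reagents exchange poorly in channels and amplification is sensitive to temperature and drying. Remove the device after fixation if possible, use master mixes and a humid box at 37°C, and drain wash buffer thoroughly before each enzyme step.

To distinguish these last two, stain several replicate chambers for puromycin alone. Variable staining implicates labelling or culture state, whereas uniform staining points to the PLA. Include anisomycin and no-puromycin controls to establish background.

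If scatter remains, use at least three chambers per condition, process conditions together, and treat independent preparations as your replicates.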